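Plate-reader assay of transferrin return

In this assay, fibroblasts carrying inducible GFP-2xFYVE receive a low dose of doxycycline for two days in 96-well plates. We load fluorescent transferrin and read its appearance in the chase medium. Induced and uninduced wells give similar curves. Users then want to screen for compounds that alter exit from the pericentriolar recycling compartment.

1. Image Rab11a in sister wells before screening, using confocal stacks, γ-tubulin staining and a 45-minute transferrin load. Expressed 2xFYVE can mimic Vps34 inhibition, eliminating the central compartment while the reader records normal release.
2. Compare against parental, GFP-only and double C215S cells, which should all retain a transferrin-filled cluster.
3. Check across GFP intensities, because dim cells can also be affected and very weak induction remains untested.
4. Screen probe-free cells if Rab11a has scattered. Otherwise, you would probably be measuring exit from early endosomes.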